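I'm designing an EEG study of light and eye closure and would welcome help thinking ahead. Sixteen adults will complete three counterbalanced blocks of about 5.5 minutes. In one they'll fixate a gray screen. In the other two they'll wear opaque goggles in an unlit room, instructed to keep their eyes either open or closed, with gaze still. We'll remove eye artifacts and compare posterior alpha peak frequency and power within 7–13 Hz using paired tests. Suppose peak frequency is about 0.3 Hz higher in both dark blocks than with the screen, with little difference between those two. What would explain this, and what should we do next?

From the visual cortex's point of view, the screen block supplies continuous light and a target to hold. Under the goggles, both vanish whatever the eyelids do. The circuits generating alpha adjust within seconds, so most of each block samples the intended state. Over the following minutes the retina adapts and the participant may grow drowsy, but drowsiness generally slows alpha, making it a poor explanation for a faster rhythm in darkness.

Hidden eyelids could make the two dark blocks artificially alike. However, erasing a real difference would require many participants to spend much of a block disobeying a simple instruction. Keeping the eyes closed for five minutes is easy, and brief lapses would only dilute a difference slightly. Blinks in the uncleaned frontal channels during the open block, their scarcity during the closed block, and any rise in alpha power with closure provide ready checks. Lapses also could not explain why both dark blocks differ from the screen.

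Screen viewing also shrinks alpha, and a small peak on a falling spectral background is pulled toward lower frequencies. For a peak comparable in height to the background, this bias is roughly 0.1 Hz, and it is smaller for clear peaks. Producing the whole shift would require weak, broad peaks in much of the group, which is less likely and can be checked by subtracting the fitted background.

The likeliest explanation is therefore a real, modest dependence of alpha frequency on visual input, with alpha running faster when that input is removed and eye closure itself adding little. The next step is to confirm the shift in background-corrected spectra and report a confidence interval for the difference between the dark blocks. A follow-up should then vary diffuse luminance within the same goggles, with and without a dim fixation point, to separate light itself from fixation and visual attention.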